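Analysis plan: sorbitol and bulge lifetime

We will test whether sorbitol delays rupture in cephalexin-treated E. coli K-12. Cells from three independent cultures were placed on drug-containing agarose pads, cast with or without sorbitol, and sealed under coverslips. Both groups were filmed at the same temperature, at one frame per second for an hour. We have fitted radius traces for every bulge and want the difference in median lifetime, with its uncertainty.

The two groups will be compared directly. Extra controls would be needed if the sorbitol had arrived by perfusion, because moving medium can detach bulges, which stop growing and linger. That design would require a matched flow-only arm and detachment scored as its own outcome. Here both groups sit on sealed pads with no flow, so the pad without sorbitol is already the right control.

Each lifetime will begin when the fitted radius exceeds 0.2 μm and end at rupture. For cells with several bulges, we will use the first to burst. Final radius will come from the frame before rupture. Events lasting under one second will be counted separately, and bulges that leave view or remain intact at the end will be censored.

We will plot Kaplan–Meier curves and report the difference in medians with a bootstrap interval, showing each culture's result as well. A log-rank test stratified by culture will compare the groups. Longer lifetimes on sorbitol pads will be read as an effect of adding sorbitol.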